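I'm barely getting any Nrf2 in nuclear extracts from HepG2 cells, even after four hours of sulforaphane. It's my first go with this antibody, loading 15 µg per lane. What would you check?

My first suspicion is that Nrf2 is being lost during extraction, with the untested antibody close behind. Check that you're looking at 95–110 kDa, since Nrf2 runs well above its predicted 68 kDa.

The quickest test is to treat cells for four hours with vehicle, sulforaphane or 10 µM MG132, lyse directly in hot SDS buffer, and run these beside your cytoplasmic fraction, nuclear extract and leftover pellet.

1. If whole cells show induction but the nuclear extract doesn't, fix the preparation. Work quickly on ice with fresh protease inhibitors, keep detergent exposure brief, and extract nuclei in about 0.4 M NaCl for 30 minutes. If Nrf2 stays in the pellet, dissolve the washed nuclei directly in SDS and sonicate. Check fractionation with lamin B1 and tubulin.
2. If even MG132 gives little signal, suspect detection. Load 30–40 µg, confirm transfer around 100 kDa with Ponceau, and try the primary at 1:500 overnight at 4°C. If that fails, switch to a knockout-validated antibody.
3. If MG132 works but sulforaphane doesn't, use a fresh aliquot at 10–20 µM on roughly 70% confluent cells and sample at one, two and four hours. Store single-use DMSO stocks frozen.

If the blot remains stubborn, qPCR for HMOX1 and NQO1 at six to eight hours will tell you whether the pathway is responding.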